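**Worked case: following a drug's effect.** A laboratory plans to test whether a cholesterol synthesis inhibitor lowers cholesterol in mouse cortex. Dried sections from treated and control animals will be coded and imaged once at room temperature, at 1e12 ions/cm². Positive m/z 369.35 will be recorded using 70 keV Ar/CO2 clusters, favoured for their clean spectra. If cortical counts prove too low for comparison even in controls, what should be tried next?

A clean spectrum describes proportions: few fragments for each large ion. A comparison between groups depends on absolute numbers. These can diverge in any measurement with a fixed allowance of probe, because a rough process that generates many ions may leave more survivors than a careful one that generates few.

Ar/CO2 is the careful process in this plan. With control cortex near background, a decrease has little room to show, and an effective drug could be judged inactive. Retuning the cluster size may help, but even tuned Ar/CO2 trails C60 in positive mode.

In single-pass imaging of dried brain, 40 keV C60 produces both more fragmentation and more m/z 369 than Ar/CO2. Greater sputtering may be responsible, although this is not established. C60 is nevertheless an uncertain rescue: it can be strongest at 40 keV yet nearly miss grey matter elsewhere at 20 keV, and whether energy explains the difference is untested.

The laboratory should therefore turn first to water clusters, with about 20,000 molecules at 70 keV. It should confirm the choice against C60 on spare control tissue at matched dose, averaging about five areas each in cortex and corpus callosum, and then image both groups with the beam selected.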